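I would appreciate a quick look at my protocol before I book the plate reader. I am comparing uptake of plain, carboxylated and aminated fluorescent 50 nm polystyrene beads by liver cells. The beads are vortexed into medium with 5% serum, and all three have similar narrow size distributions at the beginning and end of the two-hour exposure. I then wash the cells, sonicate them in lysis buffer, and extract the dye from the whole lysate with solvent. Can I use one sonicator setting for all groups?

Yes, use the same setting throughout. Uniform sonication becomes a problem when it is used to prepare dosing suspensions, because it can aggregate aminated beads in serum-containing medium while other surfaces stay dispersed. The cells then receive different kinds of particle suspension. In your protocol, the sonicator comes in after exposure and washing, so it cannot change what the cells encountered. You also extract dye from the whole lysate, so you do not need the beads to remain single afterward.

Wash every well equally, add the same volume of buffer, and sonicate on ice with one program sufficient for complete lysis. Set aside a small, well-mixed portion for a protein assay and extract the remainder without first spinning out debris. Include untreated cells for background. Make a standard curve for each bead type by adding known amounts to blank lysate and extracting them in the same way, since dye loading can differ. Then compare bead mass per milligram of protein, describing it as cell-associated because washing may leave some beads on the surface.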